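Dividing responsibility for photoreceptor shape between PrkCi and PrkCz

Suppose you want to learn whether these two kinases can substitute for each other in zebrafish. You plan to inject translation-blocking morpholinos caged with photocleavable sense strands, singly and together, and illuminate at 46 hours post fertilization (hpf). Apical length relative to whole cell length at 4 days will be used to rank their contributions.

Risk: A weak effect could be mistaken for redundancy. Anecdotally, prkci uncaging from about 42 hpf onward leaves photoreceptors nearly normal, for reasons still unsettled.

Trade-off: Uncaging prkci at 30 hpf reduces the apical fraction by over half, but removes about three quarters of rods. Targeting both kinases removes nearly all, so the double knockdown may be unscorable.

Action: Irradiate at about 30 hpf for 20 minutes or more, keeping injected, unirradiated siblings as controls. Start with single knockdowns, and call neither kinase dispensable until staining confirms its loss.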